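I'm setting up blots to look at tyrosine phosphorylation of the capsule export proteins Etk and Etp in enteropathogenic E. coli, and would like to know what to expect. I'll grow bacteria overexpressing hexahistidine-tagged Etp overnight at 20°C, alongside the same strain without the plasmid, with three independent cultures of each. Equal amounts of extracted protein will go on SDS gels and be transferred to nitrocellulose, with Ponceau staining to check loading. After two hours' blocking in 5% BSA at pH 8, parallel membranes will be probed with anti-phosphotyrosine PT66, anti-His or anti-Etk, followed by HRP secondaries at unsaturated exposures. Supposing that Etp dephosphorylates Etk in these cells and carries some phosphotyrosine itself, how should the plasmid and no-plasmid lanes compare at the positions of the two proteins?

Let's start with where the proteins run. We expect Etk near 80 kDa and tagged Etp near 17–20 kDa, so their signals are well separated. PT66 reports the total phosphotyrosine in each band, which we interpret alongside the protein blots. BSA is a suitable blocker for this.

Could we lose the phosphate after lysis? Phosphotyrosine is chemically stable through SDS gels and blocking at pH 8, but abundant Etp could keep working in a native extract and exaggerate the difference. Lysing straight into hot SDS, or including vanadate, limits that. Since we are supposing that Etp already dephosphorylates Etk in the cells, this would affect the size of the change without reversing it.

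Could something else sit at the Etk position? The related kinase Wzc is similar in size and could contribute residual signal. To hide the change, it would have to dominate the band and resist the excess Etp, which is unlikely because Etp can also act on Wzc.

So at the Etk position, we expect a weaker PT66 band with the plasmid than without it, while anti-Etk should stay similar, showing less phosphate per protein. At the Etp position, we expect the opposite: a strong anti-His band and a matching PT66 band with the plasmid, but no specific anti-His band and little or no PT66 signal without it. Native Etp may give a faint, slightly smaller PT66 band. The stronger Etp signal reflects having much more of the protein, and does not by itself show that a greater fraction is phosphorylated.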